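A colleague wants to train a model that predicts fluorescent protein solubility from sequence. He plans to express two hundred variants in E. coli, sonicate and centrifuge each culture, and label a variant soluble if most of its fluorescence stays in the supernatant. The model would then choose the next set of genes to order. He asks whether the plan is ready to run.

The labels need attention first, because the model will inherit their errors. Variants can fluoresce well while mostly insoluble, and hands-on experience is that sonication can put aggregated protein in the supernatant. The model could then learn to recommend aggregating sequences.

Laboratories disagree in their results here, so he should begin by splitting cultures of several variants and a soluble control between sonication and B-PER detergent alone. After identical spins, he should compare S/(S + P), where S and P are background-subtracted fluorescence from equal volumes of supernatant and resuspended pellet. Agreement would justify either method. Any gain with sonication calls for size-exclusion chromatography of both supernatants, where more aggregates would favor B-PER and more normal-sized protein would suggest that it extracts too little.

For the full set, unsonicated B-PER extraction is a workable default, although not demonstrably better. He should match growth and freezing histories, and record the values as provisional extracted fractions.

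The gene order should wait until he has run the split comparison and confirmed the top-scoring variants by size exclusion.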